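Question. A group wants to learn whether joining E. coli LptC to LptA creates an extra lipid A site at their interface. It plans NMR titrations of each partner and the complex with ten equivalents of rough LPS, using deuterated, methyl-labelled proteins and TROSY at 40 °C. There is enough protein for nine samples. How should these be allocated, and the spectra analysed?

Model answer. The size of the complex might suggest unusably broad lines, but deuteration, methyl labelling and TROSY already address that. More important is that every sample depends on the same sparingly soluble ligand. When little of a ligand is within reach, occupancy stays low, and replication merely reproduces the shortfall.

Here, rough LPS can leave genuine binders unperturbed, even when detergent is included. Three blank titrations of the complex would look like strong evidence against an interfacial site, and would consume the protein needed to find it.

Allocate three samples to each partner and three to the complex, but titrate them with smooth LPS, whose long O-antigen disperses the lipid A better. Run one of each before committing the rest. Start at about 0.1 mg/mL in matched, detergent-free buffer, and calculate intensity ratios against the LPS-free spectrum as you go. Some unrelated proteins lose signals throughout a domain at 0.2–0.5 mg/mL, probably because they attach to micelles, and such loss would not locate a site. If the signals persist, compare all samples at about 0.8 mg/mL.

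Expect small shifts that don't saturate, and fit no Kd. Flag those above twice the standard deviation, list vanished peaks separately, and look for an interfacial cluster that appears with smooth LPS in the complex but in neither partner alone.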